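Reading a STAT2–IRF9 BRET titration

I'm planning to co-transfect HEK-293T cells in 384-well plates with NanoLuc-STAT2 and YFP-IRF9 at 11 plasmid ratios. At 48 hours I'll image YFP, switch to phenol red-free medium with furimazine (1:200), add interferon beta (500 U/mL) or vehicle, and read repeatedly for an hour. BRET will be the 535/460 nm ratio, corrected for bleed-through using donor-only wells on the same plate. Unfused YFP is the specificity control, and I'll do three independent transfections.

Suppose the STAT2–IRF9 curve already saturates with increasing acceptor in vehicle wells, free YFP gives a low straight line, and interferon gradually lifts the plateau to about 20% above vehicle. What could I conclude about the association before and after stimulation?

Start with the vehicle curve. Specific binding gives saturation as the available NanoLuc-STAT2 becomes occupied by YFP-IRF9, whereas random encounters give a weak, roughly linear rise with acceptor level. A saturating curve alongside a low straight line for free YFP therefore supports specific association before stimulation.

Because the interferon effect develops gradually, it is natural to wonder about furimazine running down over the hour. Total light will probably fall, but both the 460 nm and 535 nm signals come from the same luciferase reaction, so they fall proportionally and the loss cancels in the ratio. It would matter only if counts approached background, which is unlikely with transfected NanoLuc over this period. Vehicle and donor-only wells also spend the same time in substrate, so decay would not explain a 20% rise above vehicle.

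The plateau reflects both the transfer efficiency within each complex and the fraction of donor able to bind. It can rise because the tags move closer or reorient, or because more STAT2 becomes available to IRF9. A change in apparent affinity would instead be judged from BRET50, the acceptor-to-donor ratio giving half-maximal signal.

If the pattern holds across your three transfections, you can conclude that STAT2 and IRF9 associate specifically and constitutively in these cells, and that interferon beta modestly increases their BRET, consistent with rearrangement of preformed complexes or recruitment of additional STAT2 into them.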